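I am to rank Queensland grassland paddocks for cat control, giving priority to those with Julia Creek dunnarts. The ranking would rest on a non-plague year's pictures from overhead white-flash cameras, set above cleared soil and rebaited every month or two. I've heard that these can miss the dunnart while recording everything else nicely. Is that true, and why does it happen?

Yes. In one such grassland they record other mammals readily, but freshly baited box traps confirm this dunnart on the order of ten times as often per night. Most likely each species reacts to each device in its own way. Shyness of the flash or bare soil is one possibility, though stale bait or season could account for some of the shortfall.

Findings aren't uniform across labs, so I'll measure both devices' dunnart rates in an occupied paddock. Meanwhile, no paddock gets demoted for blank pictures until I've trapped it.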